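Seeing a membrane protein resist cold detergent equally in two strains, a hasty reader would call it equally well anchored. Yet even feeble anchoring is enough in the cold. Near 20°C, a weakened attachment can give way while a normal one holds.

An unchanged maximal calcium response in drug-treated smooth muscle invites a similar mistake. Phosphorylation by the controlling kinase may have dropped considerably, but the response probably needs only a small pool of active enzyme.

Neither readout demands enough of its system to expose a partial loss.

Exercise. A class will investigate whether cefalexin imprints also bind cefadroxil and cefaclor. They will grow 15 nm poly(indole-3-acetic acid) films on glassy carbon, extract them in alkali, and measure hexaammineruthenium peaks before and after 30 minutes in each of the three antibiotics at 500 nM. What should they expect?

Solution. This readout is also undemanding. Electron transfer stands in for anchoring or kinase activity, and enough remains after binding to sustain the peak. Expect little change with any antibiotic, cefalexin included. The class might declare the analogues excluded, although both bind.

Here the test is made harder by replacing the probe. Hexaammineruthenium is blocked before extraction but hardly at all afterwards, probably because it accepts electrons over a distance and is not repelled by carboxylates. Ferricyanide remains impeded, so it registers filled sites. Use it at 10 mM and pH 7.4 after a 30-minute extraction in 0.1 M NaOH, and compare each drug's fractional current drop on fresh imprinted and non-imprinted films.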